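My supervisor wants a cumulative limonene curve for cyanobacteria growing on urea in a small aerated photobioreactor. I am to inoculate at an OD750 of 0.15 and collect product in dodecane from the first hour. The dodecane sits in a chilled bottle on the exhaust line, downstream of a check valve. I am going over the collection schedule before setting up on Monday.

Early dodecane is a concern when it lies directly on a dilute urea culture, where it can slow growth enough to reduce the final yield. That is when a head start of about three days helps. Here the solvent is in a separate bottle and receives only gas that has already left the reactor, so it never touches the cells. Postponing collection would simply leave a gap in my curve. I'll connect the trap at inoculation, sample as planned and report cumulative limonene recovered per litre of culture.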